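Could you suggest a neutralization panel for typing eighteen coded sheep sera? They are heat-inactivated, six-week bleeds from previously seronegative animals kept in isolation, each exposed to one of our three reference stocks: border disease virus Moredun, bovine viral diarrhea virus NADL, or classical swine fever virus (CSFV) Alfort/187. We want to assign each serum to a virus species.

Many would worry about complement distorting the titers, but heat inactivation has dealt with that.

The question is whether one strain can stand for each species. A narrow detector fails when samples contain variants that it recognizes poorly, as when antithrombin, used to detect a sulfate modification on cell sugars, overlooks many structures bearing it. In field sheep, antibodies to a CSFV-related ovine pestivirus can react so weakly with genotype 1 strains such as Alfort/187 that they pass for border disease unless genotype 2 is included.

That requires an infecting virus different from its panel representative. Your sheep met only three possible strains, and you hold all three, so every serum can face its exact match.

Use the ordinary panel of one strain per species: Moredun, NADL and Alfort/187. Titrate in parallel to endpoint and assign each serum by a lead of at least fourfold. You need no genotype 2 strains.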